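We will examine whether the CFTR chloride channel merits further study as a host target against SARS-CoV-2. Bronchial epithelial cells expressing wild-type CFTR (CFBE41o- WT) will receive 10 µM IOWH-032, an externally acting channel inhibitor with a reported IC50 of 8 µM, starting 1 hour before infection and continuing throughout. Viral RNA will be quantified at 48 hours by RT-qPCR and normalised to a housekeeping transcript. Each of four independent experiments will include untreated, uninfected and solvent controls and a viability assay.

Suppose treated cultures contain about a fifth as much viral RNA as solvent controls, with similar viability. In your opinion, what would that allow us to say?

A fivefold fall against solvent controls is substantial, provided it recurs across the four experiments. Similar viability and housekeeping normalisation make cell loss an unlikely explanation.

Because 10 µM is only just above the reported IC50, one might ask whether CFTR is inhibited at all. Simple binding predicts roughly 55% inhibition, although potency varies with conditions. The compound acts from outside, so it needs no uptake, and it is present throughout. Substantial partial inhibition is therefore the reasonable expectation. Underdosing would chiefly have undermined a negative result, whereas a moderate reduction in each round of infection can compound over 48 hours into a fall of this size.

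One compound cannot prove that the effect runs through CFTR, and continuous treatment does not identify the stage affected, but those are tasks for the follow-up you are deciding on. You could say that IOWH-032 lowers SARS-CoV-2 RNA by about 80% in these cells without detectable loss of viability, and that CFTR merits further study as a host target.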